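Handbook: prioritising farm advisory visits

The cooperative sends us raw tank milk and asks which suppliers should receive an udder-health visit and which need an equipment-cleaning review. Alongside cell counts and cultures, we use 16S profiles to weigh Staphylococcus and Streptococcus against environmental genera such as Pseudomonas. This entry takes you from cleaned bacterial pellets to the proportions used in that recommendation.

1. Incubate each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme for 30 minutes at 37 °C and 350 rpm. We interpret the ambiguous published lysozyme dose as 25 µg/mL final. This digestion matters because forceful beating alone can shrink staphylococcal and streptococcal shares and Shannon diversity, potentially misdirecting visits. Amplicon yield gives little warning.
2. Add 10 µL of 12.5 mg/mL proteinase K to digest proteins, and continue at 55 °C for 30 minutes. Longer incubations add little.
3. Hold at 70 °C for 10 minutes, bead-beat and finish the PowerFood purification. Omitting beads or column can cost most of your yield from low-count milk.
4. Validate the beating setting before reporting on farms. Process intact cells of both target genera, Gram-negatives and Corynebacterium, mixed in known proportions, with gentle and hard beating. Select the closer match, because greater force can also distort profiles.
5. Extract replicate milk portions with and without enzymes, since experience differs among laboratories. Retain digestion unless differences in genus proportions, generalized UniFrac distances and effective Shannon diversity stay within replicate variation.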